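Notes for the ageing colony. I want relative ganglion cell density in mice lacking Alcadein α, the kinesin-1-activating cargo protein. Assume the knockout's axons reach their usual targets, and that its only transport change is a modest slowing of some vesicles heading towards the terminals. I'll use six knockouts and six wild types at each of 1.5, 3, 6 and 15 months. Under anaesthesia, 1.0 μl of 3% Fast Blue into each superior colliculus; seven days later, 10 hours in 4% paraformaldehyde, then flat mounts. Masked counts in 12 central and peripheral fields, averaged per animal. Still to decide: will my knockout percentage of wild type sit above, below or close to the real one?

The dye first has to reach ganglion cell terminals. Nearly all mouse ganglion cells project to the superior colliculus, and you are assuming normal targeting, so cells missed through other projections or incomplete dye spread should be a similar fraction in both genotypes. That lowers both densities and cancels in the ratio.

The next step is where I would look hardest, since a transport mutant could leave living cells unlabelled and mimic cell loss. But Fast Blue travels towards the soma, driven by dynein, whereas your defect affects some vesicles heading the other way. Kinesin does deliver dynein to terminals, but your assumption leaves retrograde transport intact. The route is also only roughly 1 to 2 cm, which retrograde transport covers in hours to a day or so. Delivery would have to fall severalfold to leave cells below your counting threshold after seven days.

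Once in the soma, Fast Blue is well retained and survives paraformaldehyde fixation. Some could leak to neighbours or pass from dying cells into microglia, but only cells dying during that one week could contribute, a tiny fraction in a slow ageing process. Any shrinkage during fixation and mounting should be shared, as should sampling bias if you match field eccentricities.

I expect your knockout percentage of age-matched wild type to sit close to the real one at all four ages. Absolute densities may run a little low, but a clear knockout deficit would most likely mean fewer ganglion cells.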